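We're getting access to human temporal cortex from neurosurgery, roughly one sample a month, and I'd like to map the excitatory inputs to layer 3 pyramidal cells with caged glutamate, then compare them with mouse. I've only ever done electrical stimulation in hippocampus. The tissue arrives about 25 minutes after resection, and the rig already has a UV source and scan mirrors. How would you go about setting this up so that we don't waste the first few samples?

I'd get the whole protocol working in mouse, including a mock 25-minute transport, and devote the first human sample mainly to calibration. The same flash can drive human and mouse neurons very differently.

1. Arrange consent and biosafety approval, and ask for an uncauterized block with pia intact, transported in ice-cold, carbogenated NMDG solution.
2. Cut 350 µm slices perpendicular to the pia. Recover for about 12 minutes at 34°C, then for an hour in room-temperature HEPES holding solution.
3. Recirculate 0.2 mM MNI-glutamate in ACSF with 4 mM calcium, 4 mM magnesium and 5 µM CPP to limit polysynaptic activity.
4. Start with a 4x objective and 1 ms flashes, around 20 mW at the specimen. Human cortex is about 3 mm thick, so plan on 100 µm spacing and tiling.
5. Record cell-attached in each source layer, adjusting power until cells spike only near their somata. Repeat in every sample.
6. Patch 60 to 100 µm deep with biocytin, hold at -70 mV and collect three maps. Responses within about 7 ms are usually direct, which you can confirm in TTX.

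Compare with adult mouse temporal association cortex under identical conditions, aligning by layer and treating each patient as one replicate. The flash also fires parvalbumin interneurons, which can stop source cells spiking, and this may vary by layer and species. Treat the maps as lower bounds, and compare spike counts from step 5 before attributing a difference to wiring. Human slices often last well beyond 12 hours, so arrange a second shift.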